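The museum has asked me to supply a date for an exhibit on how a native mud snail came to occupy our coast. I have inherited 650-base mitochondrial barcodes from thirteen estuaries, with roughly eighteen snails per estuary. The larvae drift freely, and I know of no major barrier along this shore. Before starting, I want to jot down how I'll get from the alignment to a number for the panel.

Ordinarily I would take τ from any spatial expansion fit that Arlequin doesn't reject, but that model has room for only one peak away from zero. If the snails have two, it may pass by following the taller, and my date would depend on which estuary I picked.

So I need observed and predicted pairwise differences plotted together for each variable estuary, plus a coastwide plot. Chance can erase a local peak and structure can add a pooled one, so I'm looking for recurrence in both views. A lone, consistently fitted peak means τ will do.

Two would send me to SPLATCHE, perhaps modified, to compare one expansion with two. For the latter I'd fill a grid, then seed an empty one with about 50 founders, timing both from the peaks. I'd match my sampling and check the data against 1,000 replicates per scenario.

Supported modes convert to years as mode × generation time/(2 × 650 × mutation rate per site per generation). Matching tuned simulations is weak evidence, so the panel would say "possibly twice" pending haplotype maps and nuclear data.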